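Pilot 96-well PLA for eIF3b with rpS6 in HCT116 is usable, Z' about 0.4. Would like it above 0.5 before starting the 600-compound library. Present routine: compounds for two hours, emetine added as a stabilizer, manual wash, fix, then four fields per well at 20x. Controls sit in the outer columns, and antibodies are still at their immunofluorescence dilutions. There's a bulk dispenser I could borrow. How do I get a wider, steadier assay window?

My best bet is to cut handling variation with the dispenser, check that emetine isn't costing you signal, then titrate the antibodies. From 0.4, reducing both control standard deviations by about 20% gets you past 0.5. In order, I would do the following.

1. Check the pilot as a plate heat map. Edge patterns suggest evaporation or temperature, stripes suggest pipetting, and scattered outliers with low nuclear counts suggest cell loss.

2. Automate seeding, fixation and washes. HCT116 lift easily, so use poly-D-lysine plates and dispense slowly against the wall. Add formaldehyde directly to the medium to 4% for 15 minutes, which removes the live wash and its timing variation. Use a multichannel for PLA reagents if the dead volume is too costly.

3. Move the controls inward. Fill the perimeter with PBS and scatter at least six of each control across the inner wells. Rest plates for 30 minutes at room temperature after seeding, and seal them for the 37°C PLA steps.

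4. Test whether emetine helps. It freezes elongating ribosomes, but can lower their PLA signal with regulatory proteins and induce eIF2α phosphorylation, a marker of initiation arrest. Strong, prolonged cycloheximide can do the same. Whether eIF3b is lost this way is uncertain, so compare both controls with vehicle, your emetine step and cycloheximide at 100 µg/ml for 15 minutes at 37°C, and blot parallel wells for phospho- and total eIF2α. Fixation alone may be enough, and either drug could mask compound effects. Keep one only if it improves Z' with signal near the vehicle level and phospho-eIF2α at baseline, and give it as a fixed pulse after the compounds. A five-minute emetine pulse might pass, but needs the same checks.

5. Cross-titrate the primaries at the current concentration and two, four and eight times more dilute. Abundant targets like these easily give merged spots, which compresses the window. Choose by Z', and include single-antibody controls.

6. Image nine or more fields, aiming for at least 500 cells per well, and score cytoplasmic spots per cell. If spots merge, try integrated intensity or 40x.

Check your low control too. Omitting a primary flatters Z', while eIF3b knockdown gives a more realistic floor. Initiation inhibitors acting after eIF3 binds the 40S may not lower this signal.

Confirm on three separate days with matched DMSO and single reagent lots. If Z' stays around 0.4, screen in duplicate and retest hits by dose response, which is quite workable for 600 compounds.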